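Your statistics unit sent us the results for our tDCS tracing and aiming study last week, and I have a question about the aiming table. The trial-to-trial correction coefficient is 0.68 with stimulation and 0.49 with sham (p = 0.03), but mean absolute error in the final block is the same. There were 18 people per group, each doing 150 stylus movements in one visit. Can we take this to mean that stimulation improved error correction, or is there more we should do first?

Not yet. If the coefficient comes from regressing error change on previous error, pure noise gives a value of 1, so more variable movements or smaller starting errors can raise it without better correction. Equal final error doesn't settle this, since different learning rates can reach the same plateau.

Ask the unit to confirm the method, plot signed error by trial for each group, and compare starting error and late scatter. They should then refit on each person's settled trials, since early errors mainly reflect learning the stylus mapping and pull the coefficient down. To find these trials, expand a window backward from the last ten and keep the one whose robust mean error has the narrowest confidence interval. They should also simulate both groups with one shared correction rate but their own starting errors and noise.

If that reproduces the gap, it isn't evidence of better correction. If it doesn't, the gap survives in the settled trials, and a state-space model separating correction from noise agrees there, you have modest support. Meanwhile, report a higher coefficient with no detected difference in final accuracy.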